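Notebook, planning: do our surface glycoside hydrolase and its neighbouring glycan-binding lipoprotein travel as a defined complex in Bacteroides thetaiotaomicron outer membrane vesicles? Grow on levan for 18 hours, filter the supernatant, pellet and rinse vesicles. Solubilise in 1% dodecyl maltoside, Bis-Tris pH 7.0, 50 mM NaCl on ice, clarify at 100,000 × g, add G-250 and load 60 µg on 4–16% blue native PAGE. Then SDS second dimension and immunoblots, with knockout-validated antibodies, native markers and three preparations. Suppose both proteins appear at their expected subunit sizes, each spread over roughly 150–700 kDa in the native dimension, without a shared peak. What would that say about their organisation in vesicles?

A stable complex of fixed composition ought to put both proteins in one vertical line on the second dimension, so two broad streaks would tempt me to write that they associate loosely or travel independently. First I need to ask whether the spread could arise in the extract.

Proteolysis and antibody cross-reaction are unlikely explanations, because both subunits are full length and the antibodies are validated against knockouts. Intact vesicles and large aggregates should mostly disappear at 100,000 × g. Levan is more interesting, since chains of varying length could carry either protein to different positions. After 18 hours of consumption and enzymatic cleavage, followed by rinsing, I would expect mainly short bound fragments, too small to account for hundreds of kilodaltons.

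The membrane itself is harder to set aside. These vesicles are rich in lipooligosaccharide and other lipids, and loading by protein mass tells me nothing about how much of that material the detergent must disperse. Surface lipoproteins have acyl anchors that will sit in mixed micelles. With 60 µg loaded after mild extraction on ice, each protein could carry a variable cargo of lipid, dodecyl maltoside and dye, small enough to survive clarification but large enough to smear across this range. That could blur a real complex or make separate monomers look enormous. Conversely, detergent and G-250 could separate partners that were held together on the membrane. Three preparations would reproduce either artefact faithfully.

I would record the pattern as showing no defined complex resolved under these conditions, with organisation in the vesicles still undetermined. I am quite sure of that limit, although mixed micelles are only my leading explanation for the streaks. Before committing all three preparations, I will use one to titrate detergent against a smaller vesicle load and see whether the signals sharpen. I will also crosslink an aliquot of intact vesicles before extraction, looking on SDS gels for a discrete product recognised by both antibodies.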